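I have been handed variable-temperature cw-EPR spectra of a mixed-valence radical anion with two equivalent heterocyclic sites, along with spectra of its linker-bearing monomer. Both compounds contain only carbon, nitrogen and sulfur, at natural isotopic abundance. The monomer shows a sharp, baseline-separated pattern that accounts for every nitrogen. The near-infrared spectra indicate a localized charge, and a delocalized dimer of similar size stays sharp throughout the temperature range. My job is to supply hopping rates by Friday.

Can I carry over the monomer's line width? That goes wrong when it hides proton couplings, because hopping averages them too, even if a fit with halved nitrogen couplings looks fine. I would then need ENDOR and a refitted residual width. These molecules have no hydrogen, however, and every nitrogen is accounted for, so there is nothing significant to uncover. I will fit the monomer's couplings and width at each temperature, fix them in an ordinary two-site exchange simulation, and vary only the rate to match each dimer spectrum.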